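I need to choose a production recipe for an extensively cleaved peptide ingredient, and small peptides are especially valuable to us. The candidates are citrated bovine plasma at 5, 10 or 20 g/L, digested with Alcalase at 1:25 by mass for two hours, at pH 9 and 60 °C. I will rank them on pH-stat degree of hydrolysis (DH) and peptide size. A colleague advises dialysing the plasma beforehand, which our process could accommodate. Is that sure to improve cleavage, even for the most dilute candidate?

Yes. For the plasma, enzyme and conditions you describe, dialysis raises DH to nearly 20% across the whole range, including 5 g/L.

Without it, expect to lose about a third of that DH at 5 g/L and about half at 20 g/L. Your two dilute candidates would look alike, suggesting that you had reached the limit, and the concentrated one would seem to suffer from substrate inhibition. You would end up choosing a recipe that leaves much of the available cleavage undone.

Proceed as follows.

1. Load the plasma into a cellulose membrane with a 14 kDa cutoff, and dialyse it against distilled water.
2. Exchange the water repeatedly until conductivity reads less than 1 µS/cm. Do not swap in a rapid desalting step on the assumption that it is equivalent. Salt removal is just one possible explanation for the gain, and another is that plasma's protease inhibitors precipitate or lose activity during dialysis.
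3. Measure the protein concentration of what you recover. The original figure no longer describes your stock.
4. Calculate the stock volume for each candidate as target concentration × reaction volume ÷ newly measured concentration.
5. Add enzyme at one twenty-fifth of the protein mass. A one-litre reaction at 20 g/L takes 0.8 g.
6. Hold pH 9 and 60 °C for two hours, recording the base added, then stop the enzyme and determine peptide sizes.

Final DH will do little to separate the dialysed candidates, but their products still differ, because lower loading gives a larger share of small peptides. Write dialysis into the production recipe, then use the size profiles to pick the loading. Choose 5 g/L if the small-peptide share matters most, and go higher if the profile meets your needs and you want more product per tank.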